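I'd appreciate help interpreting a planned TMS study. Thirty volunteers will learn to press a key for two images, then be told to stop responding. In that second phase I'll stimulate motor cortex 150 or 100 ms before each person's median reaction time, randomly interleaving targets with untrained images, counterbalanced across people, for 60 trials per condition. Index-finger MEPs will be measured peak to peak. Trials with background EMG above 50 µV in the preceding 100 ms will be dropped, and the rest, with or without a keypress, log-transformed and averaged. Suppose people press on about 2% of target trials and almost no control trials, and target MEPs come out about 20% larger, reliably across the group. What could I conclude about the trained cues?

An MEP reflects how excitable the corticospinal pathway to a muscle is at the moment of stimulation. It grows as a movement approaches, even before EMG activity begins, so a few trials with an impending keypress could pass your background filter and inflate the target average.

However, a 2% error rate is only about one trial in 60, and log averaging limits its influence. Even if those MEPs were five times normal size, they would raise the geometric mean by roughly 3%. To produce the whole 20%, they would need to be thousands of times larger, which is physiologically impossible. Keeping them does not explain your result.

You could conclude that the trained cues raise corticospinal excitability to the index finger relative to untrained images, shortly before the response would normally occur, even though people have been told to stop and almost always do. Counterbalancing accounts for the particular pictures, and random interleaving accounts for drift and general readiness. The pattern supports a learned motor tendency that persists after the instruction changes.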